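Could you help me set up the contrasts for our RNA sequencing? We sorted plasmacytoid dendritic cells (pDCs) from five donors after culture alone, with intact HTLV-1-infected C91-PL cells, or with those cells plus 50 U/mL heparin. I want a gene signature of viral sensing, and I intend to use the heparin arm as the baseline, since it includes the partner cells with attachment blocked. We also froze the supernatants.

Use pDCs cultured alone as your baseline, acknowledging that this contrast includes partner-cell effects. Your heparin arm may be the most stimulated, so subtracting it could invert the signature. Virions in an intact surface matrix probably escape competition, while heparin's long chains may fasten pDCs to that matrix.

Model heparin as a separate treatment, paired by donor. Because support for this increase is limited, first measure interferon in your frozen supernatants, then count conjugates in fresh cultures at 4–5 hours. Assess transmission independently, as it can hold steady while both rise.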